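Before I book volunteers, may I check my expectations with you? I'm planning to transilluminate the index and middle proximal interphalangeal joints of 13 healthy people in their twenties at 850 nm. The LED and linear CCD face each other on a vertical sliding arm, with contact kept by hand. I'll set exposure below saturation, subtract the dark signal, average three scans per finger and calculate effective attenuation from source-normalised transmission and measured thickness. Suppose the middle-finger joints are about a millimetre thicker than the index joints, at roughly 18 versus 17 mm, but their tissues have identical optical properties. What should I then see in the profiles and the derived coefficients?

At 850 nm, light scatters many times while crossing a finger, and transmission falls roughly exponentially with thickness. The joint space generally passes more light than the adjacent bone, so each profile should have a broad bright hump. With an overall falloff of roughly 0.2 to 0.3 per millimetre, an extra millimetre costs about 20 to 25% of the signal.

Could holding contact by hand hide that? Pressure shifts blood, and alignment alters coupling, but the arm keeps the LED and detector facing each other, and both fingers get the same handling. Even 10% scatter between scans would shrink to roughly 2% on the mean paired difference with three scans and 13 people. That is far too small to hide it.

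So expect similarly shaped profiles, with the middle finger dimmer after correcting for exposure, and nearly equal coefficients, because you divide the log loss by thickness. Fixed collection losses get divided too, which may leave the middle-finger value a few percent lower. Go ahead and book your volunteers.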